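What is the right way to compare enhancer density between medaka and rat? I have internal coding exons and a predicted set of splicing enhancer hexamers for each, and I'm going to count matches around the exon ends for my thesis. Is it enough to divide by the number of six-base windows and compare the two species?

That denominator is right, but vet the lists first. A species' predicted motifs can run against its own boundary trends, which no length correction repairs. Look for a C-rich, A-poor subset among the unshared hexamers. Then get each amino acid's usage-versus-distance correlation at exon ends, and rank-correlate those values with its codon enrichment in the list. Provided there are trends, clearly negative is a pass. If you get zero or above, or can't run this, scan with the native lists plus a common set, for which I'd try the human one. Show both, and call any medaka–rat gap that hinges on the list unresolved.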